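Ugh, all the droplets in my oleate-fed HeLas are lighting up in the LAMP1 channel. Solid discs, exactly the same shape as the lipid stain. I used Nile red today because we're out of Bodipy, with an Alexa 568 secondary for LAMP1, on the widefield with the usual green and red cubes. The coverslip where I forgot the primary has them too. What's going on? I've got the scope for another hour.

You're seeing Nile red in the LAMP1 channel. It has very broad excitation and emission, so droplets show up through both the green and red cubes, right on top of Alexa 568. The no-primary coverslip confirms that the discs aren't LAMP1 staining. Real LAMP1 should look like puncta or thin rings. Shortening the exposure won't separate the two, and Nile red also stains membranes in the red channel, so even the smaller spots are suspect.

Spend five minutes confirming it on a coverslip with Nile red and no antibodies, if you have one, using the same settings. If you have a spare with LAMP1 staining but no Nile red, image that in red and take a matching phase or DIC picture. Oleate droplets are refractile enough to see without dye, so that is your best chance of usable data this hour.

Otherwise, use the time to collect droplet images through the green cube plus transmitted light, which are still fine for counts and sizes. Check whether the scope has a Cy5 cube too. I wouldn't try to rescue colocalization by subtracting green from red, because Nile red's color varies with its lipid environment.

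For the repeat, move LAMP1 to an Alexa 647 secondary. Pair it with Bodipy 493/503 when that arrives, or use Nile red at a low concentration, around 0.1 µg/mL, imaged in green. Nile red can tail into far red as well, so check a dye-only coverslip at your LAMP1 exposure. If there's no Cy5 cube, keep the 568 secondary and use Bodipy, or a blue droplet dye such as monodansylpentane without DAPI.

If you need an answer with today's reagents, stain LAMP1 using saponin, leave the cells in PBS in a glass-bottom dish, and image the red channel first. Then add Nile red on the stage and image the same field in green.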